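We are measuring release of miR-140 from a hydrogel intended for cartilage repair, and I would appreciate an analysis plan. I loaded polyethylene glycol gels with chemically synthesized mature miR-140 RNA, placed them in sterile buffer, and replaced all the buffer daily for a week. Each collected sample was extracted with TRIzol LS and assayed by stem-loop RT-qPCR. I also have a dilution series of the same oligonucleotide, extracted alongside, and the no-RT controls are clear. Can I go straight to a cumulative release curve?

Yes, you can use the data as they stand. Stem-loop results need extra scrutiny when a sample contains DNA encoding the precursor, particularly RNA from plasmid-transfected cells. In that situation a clear no-RT control is insufficient, because the false signal mostly depends on reverse transcription, and one compares DNase-treated with mock-treated aliquots. Your miR-140 was made chemically and released into buffer, with no cells or DNA template involved. Digestion would have nothing to remove.

Fit the standards to Ct = a + b × log10(concentration). A slope near −3.3 indicates approximately twofold amplification per cycle. Convert each sample with concentration = 10^((Ct − a)/b), and dilute and repeat any that exceed the standard range. Because the standards were extracted alongside the samples, the curve already allows for typical recovery losses.

Multiply each concentration by the volume of buffer collected that day, including any dilution factor. Sum the daily amounts and divide by the amount loaded to obtain the cumulative fraction released. Plot this against time, with variation calculated across independent gels.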